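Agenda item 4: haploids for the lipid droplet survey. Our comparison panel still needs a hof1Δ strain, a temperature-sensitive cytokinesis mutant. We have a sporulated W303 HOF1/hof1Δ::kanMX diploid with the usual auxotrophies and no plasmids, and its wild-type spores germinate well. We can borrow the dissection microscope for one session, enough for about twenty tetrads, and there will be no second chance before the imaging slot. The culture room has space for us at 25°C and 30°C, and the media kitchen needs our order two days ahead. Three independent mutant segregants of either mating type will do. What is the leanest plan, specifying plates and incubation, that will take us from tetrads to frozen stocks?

Twenty tetrads give me about forty hof1Δ spores, and I need only three. Numbers are comfortable unless something kills the mutants as a class. Digestion and dissection should treat both genotypes alike, and the healthy wild-type spores tell me the sporulation is sound. They don't tell me whether a mutant can get from germination to a colony.

Once placed on agar, each mutant spore has to complete its first divisions without making Hof1. Temperature is the obvious stress, and 30°C buys only speed, so I'll use 25°C throughout. The medium is less obvious. I would normally use YPD, but rapid growth can aggravate a septation defect, and W303 can be unforgiving of cytokinesis mutations. Slower growth on synthetic complete medium might rescue spores that would otherwise die as small chains. I don't know that this happens here, but I couldn't recover those spores after returning the microscope. Ten tetrads on each medium still give about twenty mutants apiece, and complete supplements cover the auxotrophies.

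Next comes picking, where I could lose the mutants simply by discarding plates before small colonies appear. Scoring needs G418, which works poorly with ammonium sulfate, so glutamate should be the nitrogen source. That also avoids forcing a synthetic-grown survivor onto YPD. Resistance segregating 2:2 identifies the deletion, and mating type doesn't matter. Finally, prolonged culture would favour suppressors, so I'll freeze straight from the first patches.

Order YPD, synthetic complete (SC) and glutamate-based SC plates with 200 µg/ml G418 at least two days ahead. Dissect ten tetrads on YPD and ten on SC, incubating at 25°C for up to seven days. Patch colonies, including tiny ones, onto their original medium and G418 at 25°C. Freeze three resistant segregants from different tetrads in 15% glycerol at −80°C. Failure on YPD is only a risk, and I'm fairly confident of recovering three.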